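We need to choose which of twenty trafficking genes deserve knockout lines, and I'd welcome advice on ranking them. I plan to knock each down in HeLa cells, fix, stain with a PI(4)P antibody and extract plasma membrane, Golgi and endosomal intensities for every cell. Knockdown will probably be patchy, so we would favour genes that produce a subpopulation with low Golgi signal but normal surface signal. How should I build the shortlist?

Change the stain first, because your ranking needs both pools in each cell. An antibody misses the Golgi in saponin and the surface in digitonin, and separate wells cannot be paired cell by cell. Purified, dye-labelled SNAP-P4C shows all three pools in HeLa cells with this complete recipe.

Fix for 20 minutes at room temperature using 37°C 4% paraformaldehyde and 0.2% glutaraldehyde in PBS. Rinse twice, then quench for 20 minutes (50 mM ammonium chloride in PBS). Working on ice, wash in 10 mM PIPES, 10 mM NaCl and 1 mM MgCl₂, pH 7.2. Stain for 45–60 minutes in that buffer plus 500 nM probe, 0.5% saponin and 5% BSA, and wash three times. Post-fix (2% paraformaldehyde in PBS) for 10 minutes on ice, then 10 at room temperature. Quench, rinse and mount.

Include a Golgi marker, vehicle wells and separate 30-minute pretreatments with 100 nM PI4KIIIβ-IN-10 or GSK-A1, which should lower Golgi and surface signal respectively. Normalise each pool to its own non-targeting control, and shortlist the genes with the largest fraction of cells showing reduced Golgi and unchanged surface signal.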